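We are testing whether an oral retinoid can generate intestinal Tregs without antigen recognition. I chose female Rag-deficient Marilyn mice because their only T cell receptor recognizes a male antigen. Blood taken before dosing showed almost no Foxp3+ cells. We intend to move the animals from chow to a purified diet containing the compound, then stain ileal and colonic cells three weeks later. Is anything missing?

You need intestinal measurements from undosed females, because blood cannot supply that baseline. In another Rag-deficient line, DO11.10, animals never exposed to ovalbumin can have higher gut Treg percentages than wild type, with essentially none in the thymus and few in the spleen. Evidence is thin and varies between labs, and your receptor may show no such background, so run a pilot.

1. Set up groups on chow, purified diet with vehicle, and the same purified diet with retinoid. Start the base diets before weaning if possible. Purified food can itself lower the background and hide a drug effect.
2. Measure Foxp3+ counts and percentages separately in ileum, colon, spleen and thymus.
3. Estimate the drug effect within each tissue as retinoid minus vehicle on purified diet.
4. If controls contain gut Tregs, verify the transgenic receptor and examine the thymus. Helios, Neuropilin-1 and Treg-specific demethylation can all look thymic in peripherally arising cells.

Even a clear increase would not prove antigen independence, since the receptor might cross-react with food or microbes.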